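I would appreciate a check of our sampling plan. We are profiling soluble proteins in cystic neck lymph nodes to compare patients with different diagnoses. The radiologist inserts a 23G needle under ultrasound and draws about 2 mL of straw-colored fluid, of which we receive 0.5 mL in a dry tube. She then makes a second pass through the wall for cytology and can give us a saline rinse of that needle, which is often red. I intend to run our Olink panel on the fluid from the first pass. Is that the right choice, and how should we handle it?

Yes, use the first-pass fluid. The choice of pass becomes a concern when a needle fills without suction in a solid node and its few microliters have to be flushed out with buffer. That dilutes the sample roughly a hundredfold, so weak recovery can hide many proteins. There, the first flush of a second pass is the provisional default, checked against similarly diluted blood.

You receive half a milliliter of neat fluid in a dry tube. Its concentration does not depend on how well a needle filled, and it is the very material you want to describe. The later rinse would contain an unknown amount of wall tissue fluid and blood. Ordinary biofluid handling is therefore appropriate.

1. Put your portion on ice once diagnostic needs are met. Record the collection time, total volume, and appearance.
2. Spin promptly at 400 g for five minutes to remove cells, and transfer the supernatant without disturbing the pellet. If debris requires a further spin, adopt it for all specimens.
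3. Freeze single-use aliquots at −80°C, keeping the delay before freezing similar between patients.
4. Test a short dilution series on a few specimens. Cyst fluid can be viscous or very concentrated, so confirm that the readings fall within the assay's range and decrease as expected with dilution.
5. Randomize the diagnostic groups across plates, and include the kit controls and a shared reference sample.
6. Apply the same quality criteria and detection rule to everyone. Compare normalized protein levels between diagnoses, correcting for multiple testing.

If you also want to compare the fluid with the circulation, run paired plasma and account for any dilution you introduce. Describe your findings as the composition of cyst fluid, since its proteins may come from secretion, incoming lymph, blood, or broken cells.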